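Can taking more away make a system work better?

When a mammalian receptor's outer portion is displayed on yeast, a short hydrophobic stretch at its edge can sharply reduce how much reaches the surface, probably by causing aggregation. Trimming that stretch reveals that the rest is more capable than it seemed.

In infected mice, depleting either of the two main T cell subsets can reduce survival, while depleting both leaves it near control levels. The mechanism is unknown, although one subset may do damage when left unrestrained. In each case, poor performance depends on something still present.

**Exercise**

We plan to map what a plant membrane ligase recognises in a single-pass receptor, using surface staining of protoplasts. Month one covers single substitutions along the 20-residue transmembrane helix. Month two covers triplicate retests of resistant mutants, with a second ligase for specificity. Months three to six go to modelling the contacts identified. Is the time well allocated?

**Solution**

Four months rest on constructs that each change a little and leave the rest in place. Such a construct can fail because something needed is gone, or because what is now there obstructs. The mutant helix may be a liability, like the untrimmed stretch or the lone T cell subset, though no common mechanism is implied. This can happen with a mammalian receptor, so it is worth suspecting in plants. Retests would faithfully reproduce the interference, and we would model contacts that do not exist.

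Even repeatable, ligase-specific resistance cannot show that the native sequence is required. Trimming away the helix would remove the anchor, so in month one replace it with 20 valines, preserving boundary residues, juxtamembrane regions and cytoplasmic lysines. Check surface expression, then compare downregulation with wild type and a resistant tail truncation. If susceptibility persists, spend the remaining months on the flanking residues. Schedule helix modelling only if it is lost, preferably with the second ligase still effective.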